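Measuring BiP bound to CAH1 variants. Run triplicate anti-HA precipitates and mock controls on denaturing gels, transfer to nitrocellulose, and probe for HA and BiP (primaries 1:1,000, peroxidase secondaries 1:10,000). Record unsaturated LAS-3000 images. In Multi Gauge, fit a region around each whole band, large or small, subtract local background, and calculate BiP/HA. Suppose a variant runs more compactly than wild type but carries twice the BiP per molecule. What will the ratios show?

Let's imagine that we got the wrong ratio despite clean mocks and unsaturated images, and work backwards. Neither check tests how we drew the regions, and the variant's HA band gets a smaller one than wild type's.

What we sum inside a region is the band's light plus the background per pixel times the area. Subtracting local background removes that second term, leaving the band's total whether it is spread out or compact. To erase a twofold difference, we would have to miss half of the broad wild-type band, or misjudge its background by a comparable amount. With whole, clearly visible bands enclosed, we would expect much smaller errors, roughly ten percent. Mean intensity would depend on area, but the integrated value does not.

One step further back, a compact band concentrates peroxidase and could deplete substrate locally without saturating the camera. That would undercount the variant's HA and inflate its ratio. It mainly affects heavily loaded bands, though, and would probably show as hollow centres or rapid fading. Nothing here suggests that, and a short dilution series would settle it if the bands were very strong.

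So we should see a BiP/HA ratio about twice that of wild type, using background-subtracted integrated signals. Fitting each region to its whole band is appropriate. Because the two antibodies have different responses, we report a twofold relative increase, which does not give the absolute number of BiP molecules per CAH1.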